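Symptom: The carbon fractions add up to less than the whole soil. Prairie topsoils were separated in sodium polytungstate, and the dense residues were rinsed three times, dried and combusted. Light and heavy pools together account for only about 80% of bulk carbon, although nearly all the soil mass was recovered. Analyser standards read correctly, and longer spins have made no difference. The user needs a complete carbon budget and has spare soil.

Soil leaving a sodium-based density liquid is sodium-saturated, and it sheds organic matter as the salt is rinsed out. Three rinses can carry off roughly a tenth of total carbon, and centrifuging cannot recover what has dissolved. Repeat the separation with reagent confirmed free of C and N. Aspirate the liquid, dry the pellet unrinsed at about 50 °C, then weigh and grind it with its salt. Multiply its measured carbon concentration by that salt-inclusive mass and divide by starting dry soil mass. Recheck the total against bulk carbon, expecting a small remaining shortfall.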